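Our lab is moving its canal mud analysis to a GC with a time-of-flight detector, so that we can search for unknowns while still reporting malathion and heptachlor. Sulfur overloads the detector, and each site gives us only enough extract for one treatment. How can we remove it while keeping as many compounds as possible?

Choose 10–40 mesh copper granules. Copper's reputation for destroying your two pesticides comes from fine powder. Granules typically leave 80–90% in solvent and are at least as gentle overall as tetrabutylammonium sulfite, which matters for unknowns. Activate them in concentrated hydrochloric acid, then wash three times each with ultrapure water, methanol and dichloromethane. Add portions until new metal stops discoloring, and refrigerate overnight. Performance in real mud is unestablished, so check recovery and sulfur removal on a spiked practice extract before committing your samples.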